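How inactive is something that is supposed to be off? Plant cells transfected with a light-producing reporter for the hormone cytokinin express it even without hormone. After a night's rest, treated and untreated wells are hard to tell apart, probably because stored reporter enzyme swamps the new output.

An adrenergic receptor with an "uncoupling" mutation can also defy its description. When overexpressed, it still triggers a sizeable calcium response, probably because the cell amplifies the signal from a few surface receptors. In each case, a presumed blank is really an intermediate state.

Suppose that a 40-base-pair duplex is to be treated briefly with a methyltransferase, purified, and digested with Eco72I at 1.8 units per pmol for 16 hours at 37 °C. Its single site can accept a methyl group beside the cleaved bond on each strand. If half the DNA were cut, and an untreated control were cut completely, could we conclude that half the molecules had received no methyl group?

That inference requires the smallest possible modification to abolish a reaction. Small changes often just weaken one, and a generous assay makes the remainder conspicuous. The singly methylated site is the counterpart of the unstimulated reporter and the mutant receptor, although no common mechanism is implied. Any cleavage there would inflate the estimate of untouched DNA.

For reasons unknown, Eco72I cuts very roughly half of hemimethylated DNA under these conditions, regardless of which strand is modified. Only full methylation gives nearly complete protection. The sample could thus be an equal mixture of unmethylated and fully methylated molecules, or entirely hemimethylated, with no untouched molecules at all. Digest synthetic duplexes in all four methylation states, with the same flanks, to measure the hemimethylated fraction cut, h. Then use C = N + hH, where C, N and H are the cut, unmethylated and hemimethylated fractions. With C and h both near 0.5, report only that between half and all of the DNA is incompletely methylated.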